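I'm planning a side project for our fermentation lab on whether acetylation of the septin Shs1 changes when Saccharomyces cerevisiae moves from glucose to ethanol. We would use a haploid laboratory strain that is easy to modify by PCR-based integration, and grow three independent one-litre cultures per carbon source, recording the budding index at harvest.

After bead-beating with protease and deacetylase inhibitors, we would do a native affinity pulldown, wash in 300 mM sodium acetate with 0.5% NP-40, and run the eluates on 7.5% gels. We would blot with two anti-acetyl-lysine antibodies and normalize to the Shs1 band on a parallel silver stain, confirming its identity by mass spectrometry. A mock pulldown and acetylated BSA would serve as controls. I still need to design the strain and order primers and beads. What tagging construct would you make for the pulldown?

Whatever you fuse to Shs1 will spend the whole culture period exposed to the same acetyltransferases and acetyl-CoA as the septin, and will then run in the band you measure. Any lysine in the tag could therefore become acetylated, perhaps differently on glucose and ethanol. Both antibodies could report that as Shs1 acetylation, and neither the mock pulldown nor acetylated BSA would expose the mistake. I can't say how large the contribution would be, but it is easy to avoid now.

Does Shs1 need to carry a tag at all? Even one without lysines could alter a terminus or obstruct an enzyme's access, changing the acetylation of Shs1 itself. If it suppressed the signal on both carbon sources, you might conclude that nothing changes, and neither healthy growth nor your controls would warn you.

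You need not take that risk. Septins form stable complexes that should survive your native washes, so a tagged partner will bring down unaltered Shs1. You already identify and quantify its band without using a tag.

I would fuse GFP to the C terminus of Cdc11 at its own locus, leave SHS1 alone, and order GFP nanobody beads, using the untagged parent for the mock. Any acetylation of GFP then travels with the roughly 75 kDa bait, and your normalization allows for differences in Shs1 recovery. Because Cdc3 is close to Shs1 in mass and septins can migrate anomalously, confirm on one small preparation that Shs1 separates from both Cdc3 and the bait before growing all six cultures.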